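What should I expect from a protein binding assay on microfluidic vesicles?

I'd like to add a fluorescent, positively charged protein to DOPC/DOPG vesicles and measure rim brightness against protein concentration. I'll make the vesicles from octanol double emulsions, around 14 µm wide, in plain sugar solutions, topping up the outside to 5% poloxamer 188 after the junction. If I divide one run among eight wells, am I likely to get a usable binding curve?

You may have almost no rims to measure. Without glycerol, small DOPC/DOPG droplets topped up to 5% poloxamer can nearly all burst while shedding octanol, although the separation looks successful. This differs between labs for unknown reasons, so check before spending protein.

Prepare small dye-loaded, membrane-labeled batches at 5% and 0.1% w/v, topping up both the same way. Count oil-free and capped vesicles separately, since either can hold dye. Few vesicles, free oil and bright surroundings mean rupture. If both batches fail, check osmolarity and handling.

If only 5% fails, drop the top-up and copy this whole salt-free recipe: 0.1% poloxamer/0.5 M glucose outside, 0.02% poloxamer/0.5 M sucrose inside, both at pH 7.6, and 25 mg/mL 2:1 DOPG:DOPC in octanol. Run droplets 1.2 times the channel height at about 1 mm/s for 30 seconds. Spinning for one minute at 2,000 × g sometimes removes leftover caps.

If 5% already gives plenty of intact, oil-free vesicles, keep it and start your titration.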